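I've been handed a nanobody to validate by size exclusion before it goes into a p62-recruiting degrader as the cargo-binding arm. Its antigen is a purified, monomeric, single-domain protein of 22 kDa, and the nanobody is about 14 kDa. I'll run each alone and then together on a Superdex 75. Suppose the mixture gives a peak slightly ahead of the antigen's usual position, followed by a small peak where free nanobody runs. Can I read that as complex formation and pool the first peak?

The usual approach is to treat binding as added mass and look for the complex at or ahead of the antigen's position. Its flaw appears with proteins that assemble with themselves, because a binder can take the assembly apart. One nanobody against the UBA domain of human p62 does that, even though p62 oligomerizes through the distant PB1 domain. The p62 then elutes later, and someone collecting only early fractions misses it.

Could that happen in my tube? The antigen is a monomer with a single domain, so there is no oligomer to break up. The eventual degrader will recruit p62, but this arm binds the cargo, and there is no p62 in the experiment. The usual expectation holds, and I can work through the ordinary steps.

1. I'll mix antigen with a modest molar excess of nanobody, let them bind and spin the sample briefly. The excess helps convert all the antigen into complex.
2. I'll run the mixture and both single proteins with the same buffer, injection volume and flow rate, so that their positions are comparable.
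3. I'll compare the traces. A one-to-one complex should be 22 + 14 = 36 kDa, which fits a modest move ahead of the free antigen. Shape also affects elution, so I won't claim an exact mass from the position.
4. I'll run both peaks on a gel. The first should contain both proteins, with nanobody appearing earlier than it does alone. The second should contain the leftover nanobody.
5. I'll choose fractions from the center of the first peak, avoiding any trailing edge that overlaps the free proteins.

This measurement needs no assembly-defective mutant or search for dissociated subunits. If both bands travel together in the earlier peak, I'll conclude that the complex has formed, pool it and pass the nanobody on for cloning.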